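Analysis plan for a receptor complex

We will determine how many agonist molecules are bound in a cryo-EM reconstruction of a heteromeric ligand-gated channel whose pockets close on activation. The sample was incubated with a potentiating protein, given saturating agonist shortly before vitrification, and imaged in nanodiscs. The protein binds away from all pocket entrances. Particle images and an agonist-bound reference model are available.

Occupancy will be predicted site by site, because a potentiator added first may remotely close a pocket before agonist arrives, defeating a saturating dose. Any pocket whose lid belongs to a contacted subunit will be provisionally classed as closed but empty, and the rest as filled. After refinement without symmetry, we will compare equally resolved pockets at a contour showing strong agonist density in an uncontacted site. Closure alone will never justify building a ligand. Since this effect is not well established, agonist-first grids will test whether missing density returns.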